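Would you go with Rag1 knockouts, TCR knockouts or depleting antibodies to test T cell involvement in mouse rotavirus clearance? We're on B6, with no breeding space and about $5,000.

I'd use depleting antibodies in wild-type B6 mice. They need no breeding, fit your budget and let you separate CD4 from CD8 contributions. Rag1 knockouts also lack B cells, so their chronic shedding wouldn't isolate a T cell effect.

Run four groups of six to eight: isotype (rat IgG2b), anti-CD4 (GK1.5), anti-CD8 (2.43) and both. Give 200 µg of each antibody intraperitoneally on days -3 and -1, then twice weekly. Allow roughly $1,200 for mice and $1,500 to $2,000 for antibodies, leaving the rest for housing and assays.

Infect orally with a murine strain such as EC, and measure fecal antigen by ELISA daily through day 10, then every few days to day 21. Adults shed without diarrhea. Expect CD8 depletion to delay clearance by a few days and CD4 depletion to reduce fecal IgA.

Check depletion in a couple of spare mice first, including the intestinal epithelium and lamina propria, because gut T cells deplete less readily than those in blood. Stain with noncompeting antibodies, such as RM4-4 for CD4 and an anti-CD8β.

If gut depletion is poor, buy a small cohort of TCRβ/δ double knockouts, which lack all T cells but retain B cells. Rag1 knockouts are the better choice if you later want to test sufficiency by adoptive transfer.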